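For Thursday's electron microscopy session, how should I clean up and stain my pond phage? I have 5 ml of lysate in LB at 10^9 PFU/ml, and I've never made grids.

Pellet the phage, wash it into buffer and stain with 2% uranyl acetate. Your titre is on the low side and LB leaves a dirty background, so aim for at least 10^10 PFU/ml.

On Tuesday or Wednesday, clear the lysate at 8,000 g for 10 minutes and filter it at 0.45 µm. Keep 1 ml as a backup and spin the rest at about 20,000 to 25,000 g for 60 to 90 minutes at 4 °C. Mark the outer side of each tube, as the pellet may be invisible. Remove most of the liquid, add 1 ml of 0.1 M ammonium acetate at pH 7, and spin again. Wash once more, then let the pellets soften overnight in the fridge in about 50 µl total, without vortexing. Avoid PBS, because phosphate precipitates uranyl stain. If you lack a suitable centrifuge or the phage pellets poorly, exchange the buffer in a 100 kDa centrifugal filter.

On Thursday, glow discharge carbon-coated 300 or 400 mesh copper grids for about 30 seconds, shortly before use. Hold one by the rim, put 3 to 5 µl on the carbon side for a minute or two, and blot from the edge with filter paper. Touch it to two drops of water on Parafilm, then to one drop of stain, blotting after each. Leave it on a second drop of stain for 30 seconds, blot to a thin film and air dry. Don't let it dry between steps.

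Make four grids, two neat and two diluted fivefold, and search at around 20,000 times magnification where the stain is thin. If particles are scarce, adsorb for five minutes. If they look damaged, skip the water washes or try neutral 2% phosphotungstate.

Uranyl acetate is toxic and mildly radioactive, so ask the facility now about using their stock and waste stream, and have them watch your first grid. Practise with a spare, since they bend very easily.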